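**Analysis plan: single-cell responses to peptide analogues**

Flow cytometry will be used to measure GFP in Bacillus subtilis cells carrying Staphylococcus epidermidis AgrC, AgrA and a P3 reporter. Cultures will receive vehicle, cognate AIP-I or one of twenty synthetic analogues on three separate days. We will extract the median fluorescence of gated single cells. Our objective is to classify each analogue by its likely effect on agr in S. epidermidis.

Activation will be calculated from medians as (analogue − vehicle)/(AIP-I − vehicle), retaining negatives. Positive scores will remain provisional, because native inhibitors can activate in B. subtilis, whichever instrument reads the cells. We will pilot the control window, which basal AgrA activity can narrow severely.

Every analogue will also be tested at 1 µM against 200 nM AIP-I. Those that increase fluorescence alone but reduce it in competition will be labelled partial agonists and possible native inhibitors. Final claims about direction and effect size will require an S. epidermidis reporter.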